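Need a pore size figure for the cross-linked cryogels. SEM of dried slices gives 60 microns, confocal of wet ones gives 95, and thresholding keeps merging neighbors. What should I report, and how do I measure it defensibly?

Report the wet confocal value as your main figure, since the gels are presumably used hydrated, but remeasure it first because merged pores inflate the 95 microns. Give the SEM value separately as the dry size, as drying shrinkage could explain much of the gap.

Cryogel pores really are interconnected, so no threshold will separate them cleanly. I'd use local thickness, which fits spheres into the pore space and doesn't need closed boundaries.

- Stain the walls fluorescently and image in your working buffer, with fields at least 1 mm across and z steps of 2 to 3 microns. Skip the cut surface and stop where the signal fades.
- Use at least three independently made gels, with about five fields each, covering core and edge.
- Apply one thresholding rule throughout, remove specks, and run Local Thickness in Fiji on the pore phase with isotropic voxels. Shift the threshold by 10% each way to check sensitivity.
- Report the volume-weighted median and interquartile range, the variation between gels, and the method, counting gels as your n.

If the walls are too faint to segment, measure wall-to-wall distances by hand along a random grid, about 200 per gel, and call the result mean intercept length. Measuring one gel's width wet and dry will show how much of the difference is shrinkage.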